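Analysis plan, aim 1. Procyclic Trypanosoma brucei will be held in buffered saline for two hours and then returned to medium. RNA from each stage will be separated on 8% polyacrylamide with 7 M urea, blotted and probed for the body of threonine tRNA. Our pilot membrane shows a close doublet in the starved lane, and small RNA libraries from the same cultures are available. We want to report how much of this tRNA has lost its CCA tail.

The natural choice is to score the lower band as tailless. Under these conditions, however, tailless threonine tRNA runs above intact tRNA despite being three nucleotides shorter, so that choice would invert our result. We will therefore identify both bands by their 3′ ends. After deacylation, we will ligate an adapter using a splint that requires complete CCA, which should shift only intact tRNA. Once this agrees with the tailless read counts and the refeeding response, we will report trimmed signal divided by trimmed plus intact signal.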